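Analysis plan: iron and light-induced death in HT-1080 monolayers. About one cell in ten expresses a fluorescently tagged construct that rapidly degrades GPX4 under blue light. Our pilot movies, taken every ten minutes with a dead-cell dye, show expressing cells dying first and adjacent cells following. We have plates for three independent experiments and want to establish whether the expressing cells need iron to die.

The primary comparison will be 100 µM 2,2′-bipyridyl against vehicle in triggered cells. Bipyridyl crosses membranes and can reach the intracellular iron these cells probably use. Deferoxamine (DFO), the customary choice, enters poorly. After an acute trigger it can stop spread while leaving triggered cells unprotected, even with hours of pretreatment.

1. We will dissolve bipyridyl in DMSO at 100 mM (15.6 mg/mL) and dilute it 1:1000. Vehicle wells will receive 0.1% DMSO.
2. We will measure how long cells tolerate bipyridyl in darkness, shortening imaging or reducing the dose if it is toxic.
3. Treatment will start 30–60 minutes before illumination and continue throughout. This lead time has not been optimized.
4. Separate wells will receive 100 µM DFO to test whether spread needs extracellular iron.
5. Because bipyridyl also binds other metals, another arm will receive 3–5 µM ferrostatin-1 before illumination. Later addition might protect only neighbors.
6. We will verify GPX4 loss under chelation and measure phototoxicity with a construct lacking the degron.
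7. Cells will be classified as expressing or nonexpressing before illumination, since the tag is degraded too.
8. For each population in each experiment, we will plot percent death against time and compare areas under the curves between treatments. Populations will never be pooled, because blocked spread would resemble partial rescue.

Protection of triggered cells by bipyridyl, with satisfactory controls, will count as support for iron dependence even if DFO fails. Protection of neighbors alone by DFO will be reported as an effect on spread.

Evidence for this difference between chelators is narrow, and laboratories report mixed results, so we will check it in our parallel arms. Any statement about the iron's location will be labeled an inference from permeability.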